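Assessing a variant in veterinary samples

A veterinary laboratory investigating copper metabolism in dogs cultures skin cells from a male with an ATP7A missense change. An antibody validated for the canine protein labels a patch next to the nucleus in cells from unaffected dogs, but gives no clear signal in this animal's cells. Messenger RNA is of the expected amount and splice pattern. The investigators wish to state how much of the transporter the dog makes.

The images cannot supply that figure. At native levels, ATP7A is seen chiefly because it is crowded into the trans-Golgi network, and a normal amount scattered elsewhere may be indistinguishable from background. Intact RNA makes faulty localisation the first possibility to consider, ahead of breakdown.

Measure abundance by Western blot, loading equal total protein from this dog, an unaffected dog and an ATP7A-deleted control. A full-strength band shows that the transporter is present without collecting in the Golgi. Only a diminished band gives grounds for proposing that it is unstable.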